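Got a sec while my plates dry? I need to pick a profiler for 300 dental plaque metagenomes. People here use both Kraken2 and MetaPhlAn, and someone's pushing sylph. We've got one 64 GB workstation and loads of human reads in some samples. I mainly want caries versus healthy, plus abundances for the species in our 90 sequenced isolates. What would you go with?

I'd go with sylph. It's fast, fits comfortably in 64 GB, and lets you add your own genomes easily.

1. Trim with fastp and remove human reads with Hostile or Bowtie2 against T2T-CHM13. Flag samples with under roughly a million remaining pairs, and check whether depth differs between caries and healthy.

2. Classify your isolates and combine them with GTDB representatives, keeping one genome per species at about 95% ANI. The abundances will describe species, so they won't prove your particular strains are present.

3. Run sylph profile with the default c of 200. For many shallow samples, sketch both genomes and reads at 100 for extra sensitivity, at the cost of more memory.

4. Compare groups with PERMANOVA, then MaAsLin or ANCOM-BC2 on species present in at least 10% of samples. Adjust for age, batch and microbial depth, and account for donor if sampled repeatedly.

MetaPhlAn 4 is better if you want HUMAnN pathways, StrainPhlAn or comparison with published MetaPhlAn cohorts. If you use it, run each isolate's reads through it to get matching labels, as it merges some close species and its marker-based call can differ from the nearest reference by ANI. Kraken2 with Bracken helps with very shallow samples, but gives more false positives and needs a database that fits your RAM.

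Try ten samples first, including the most human-heavy, and watch the mitis group streptococci, whose species boundaries trouble every profiler.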